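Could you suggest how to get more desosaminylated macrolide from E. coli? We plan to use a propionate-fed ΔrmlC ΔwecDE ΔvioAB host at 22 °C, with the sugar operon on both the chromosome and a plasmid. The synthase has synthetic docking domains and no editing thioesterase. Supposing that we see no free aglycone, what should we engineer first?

Your design feeds a foreign pathway from a host pool, so I first looked for other users, since each can reduce what the rest receive. Enzymes anchored together on yeast fat droplets can yield less than the best one alone, probably because they contend for surface. In macrolide strains, native pathways drain the TDP-sugar precursor, and removing them can raise titre tenfold even when, for unexplained reasons, no aglycone accumulates.

That loss requires the draining pathways to be present. Your host lacks all three, and already has the extra sugar genes that would come next.

Go ahead with ordinary synthase optimization. Introduce an editing thioesterase at several expression levels, and separately restore the native docking domains. Expect modest gains, perhaps around one and a half times each. Compare absolute glycoside titres with the parent in biological triplicate, then combine the changes that help.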